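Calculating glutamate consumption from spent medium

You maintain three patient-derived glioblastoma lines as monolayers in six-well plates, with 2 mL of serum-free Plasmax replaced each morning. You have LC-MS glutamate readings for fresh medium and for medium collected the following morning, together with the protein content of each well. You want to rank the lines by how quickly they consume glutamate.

Collect earlier samples before ranking anything. Take medium at 0, 0.5, 1, 2, 3, 6 and 24 hours after feeding, with cell-free wells alongside.

Such monolayers can clear the medium's roughly 100 µM glutamate within about 3 hours, then spend about 21 hours near zero. Your next-morning sample may therefore record only the 200 nmol you supplied. Dividing by 24 would understate uptake about eightfold or more, and the ranking would simply favor wells with less protein.

Correct for cell-free changes and fit only the early, approximately linear decline. Multiply the fall in µM per hour by the volume in mL, then divide by protein in mg to obtain nmol per hour per mg. Several fitted points should lie well above the detection limit, and dropping the last should barely change the slope. If either check fails, sample sooner or use more medium. Label rates from exhausted endpoints as lower bounds.

Results are mixed between laboratories, so confirm the depletion time for each of your lines.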